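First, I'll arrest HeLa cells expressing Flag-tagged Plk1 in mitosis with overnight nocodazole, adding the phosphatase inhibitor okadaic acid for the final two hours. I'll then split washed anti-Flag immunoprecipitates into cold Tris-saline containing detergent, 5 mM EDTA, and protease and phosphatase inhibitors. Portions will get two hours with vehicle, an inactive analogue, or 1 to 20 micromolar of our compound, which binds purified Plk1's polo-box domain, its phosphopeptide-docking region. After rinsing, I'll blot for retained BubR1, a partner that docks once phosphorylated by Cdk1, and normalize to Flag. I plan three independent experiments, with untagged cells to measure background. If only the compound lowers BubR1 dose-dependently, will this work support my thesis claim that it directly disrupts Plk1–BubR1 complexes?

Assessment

The claim hangs on the word "directly", so I need to know whether anything besides displacement could remove BubR1 during those two hours. Could its docking phosphate be lost? BubR1 recruits the phosphatase PP2A, which might come along on the beads. However, the cells have received okadaic acid, the precipitates are washed, and the cold buffer contains phosphatase inhibitors. Little activity should remain, and the vehicle portion would share it. Proteolysis is similarly restrained.

Could the compound instead inhibit a kinase that maintains the interaction? In a living cell, reducing Plk1 or Cdk1 activity could erase docking sites or change mitotic state, though results differ between labs on whether inhibiting Plk1 indirectly weakens its binding to Cdk1-primed partners. Here the compound arrives after lysis, washing has removed ATP, and 5 mM EDTA binds the magnesium needed for phosphate transfer. There is essentially no ongoing phosphorylation to inhibit, so that explanation fails.

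Will the complexes simply fall apart on their own? Some will, since binding is reversible and released BubR1 is diluted into the buffer. But every portion comes from the same precipitate and waits equally long, so spontaneous loss sets the baseline. If the compound occupies vacated pockets and prevents rebinding, that is still direct competition. Slow dissociation in the cold could conceal a real effect, but it would not create a dose-dependent loss.

Finally, might the compound strip Plk1 from the beads or disturb proteins nonspecifically? Losing bait would lower Flag along with BubR1, which the normalization accounts for. Detergent disfavors colloidal aggregates, the inactive analogue tests generic effects of the chemical scaffold, and untagged cells reveal how much BubR1 merely sticks to beads. Given that the compound already binds the purified polo-box domain, interference with docking is much the simplest explanation left.

Yes, I am confident that this design suits the claim. If only the compound lowers retained BubR1 dose-dependently across the three experiments, the result will support direct disruption of Plk1–BubR1 complexes isolated from mitotic cells. Go ahead as planned.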